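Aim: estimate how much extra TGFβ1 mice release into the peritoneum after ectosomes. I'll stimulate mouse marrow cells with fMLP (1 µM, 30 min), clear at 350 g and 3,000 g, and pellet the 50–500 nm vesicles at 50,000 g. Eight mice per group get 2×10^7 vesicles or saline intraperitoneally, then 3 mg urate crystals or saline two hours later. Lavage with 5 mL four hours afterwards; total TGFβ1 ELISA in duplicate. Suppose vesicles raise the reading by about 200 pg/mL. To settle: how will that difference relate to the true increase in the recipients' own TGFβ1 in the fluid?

Follow one of your vesicles. It buds from a stimulated marrow cell, perhaps carrying some latent TGFβ1, and is pelleted away from most soluble cytokine. Once injected, it meets macrophages that recognise its phosphatidylserine, and it has six hours to be engulfed or drained into lymphatics. Any cargo still present would be acid-activated and counted as the recipient's own.

Could that supply your signal? A rise of 200 pg/mL in 5 mL is about 1 ng, or 2.4×10^10 dimers. Each injected vesicle would need roughly 1,200, with none cleared. For 200 nm vesicles, I roughly estimate the whole dose at tens of nanograms of protein, so TGFβ1 would have to make up several percent. That is implausible unless you have greatly undercounted the vesicles.

The recipient's TGFβ1, meanwhile, accumulates mostly in latent form, survives lavage well and is revealed by your activation step. Platelets entering during collection could add more, but this would require appreciably more bleeding in one group. Clean lavages, kept cold and spun promptly, make that unlikely.

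Your difference should therefore closely approximate the true increase in the recipients' own total TGFβ1, about 1 ng per cavity, with little contribution from the vesicles. Compare groups within the same crystal condition, and report it as latent plus active cytokine present at lavage, since some of what was released will already have been cleared.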